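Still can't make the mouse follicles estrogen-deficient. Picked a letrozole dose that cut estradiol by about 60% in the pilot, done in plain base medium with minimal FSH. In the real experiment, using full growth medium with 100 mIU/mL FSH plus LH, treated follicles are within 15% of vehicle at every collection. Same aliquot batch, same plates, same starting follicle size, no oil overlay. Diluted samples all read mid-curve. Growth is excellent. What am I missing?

Your pilot dose is probably too low for stimulated follicles. High FSH induces aromatase, while LH supplies more androgen to compete with letrozole, so a partial block can all but disappear.

Retitrate in full growth medium with vehicle, 0.1, 1 and 10 µM letrozole, replenishing at every change. Take the lowest dose that cuts estradiol by about 90% through the final collection without harming survival. If none does, reduce FSH to about 10 mIU/mL and omit LH in both arms.

Include follicle-free complete medium, since serum background can hide suppression even with mid-curve readings. If that reads high, switch to charcoal-stripped serum. In the final experiment, add an estradiol rescue group, because blocking aromatase also lets androgens accumulate.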